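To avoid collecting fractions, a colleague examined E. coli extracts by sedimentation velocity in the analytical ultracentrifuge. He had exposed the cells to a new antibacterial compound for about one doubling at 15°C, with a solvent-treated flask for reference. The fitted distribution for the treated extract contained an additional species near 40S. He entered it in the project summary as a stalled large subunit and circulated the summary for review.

Most people would first repeat the run and refine the sedimentation coefficient. That would locate the species more precisely while leaving its origin unknown. A similarly long, cold exposure to the wall inhibitor vancomycin can also yield a ~40S particle, and changing instruments does not remove material already in the extract. Support for this effect is limited, and lysis is only a suggested cause, so he should include vancomycin himself and be prepared for a peak.

I would compare compound, solvent, vancomycin and a translation inhibitor at about 1%, 15% and 100% of a doubling. Companion sucrose gradients, with [14C]-uridine added to the cultures at dosing, will expose early particles and provide fractions. If the wall control gains a peak or cells lyse, he should rely on earlier harvests.

He should then test those fractions for assembly factors and for more immature rRNA than matching solvent fractions contain. After washout into a 1000-fold excess of unlabeled uridine, their label should reach mature particles, judged against a solvent chase. Until then, the summary should say "unidentified ~40S species."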